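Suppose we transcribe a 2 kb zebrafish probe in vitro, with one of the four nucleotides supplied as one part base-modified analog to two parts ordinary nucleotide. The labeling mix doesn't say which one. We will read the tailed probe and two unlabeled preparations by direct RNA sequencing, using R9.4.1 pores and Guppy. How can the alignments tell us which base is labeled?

Start with how a call arises. The pore senses about five nucleotides together, so an error need not fall on the modified one. Summing mismatches by reference base assumes that it does. Yet biotinylated cytidine raises that sum mostly at U, just as pseudouridine does, for reasons that remain unsettled.

So keep positions separate, and define each one's error as e = mismatches / (matches + mismatches). Part of e is present without any label. Remove it by taking d = e(probe) − e(control), a reasonable normalization though not a proven best one.

Now sort by d. A base unrelated to the change should be about equally common at both ends, so count A, C, G and U in the highest 100 and lowest 100 positions. The base enriched at the top is the candidate.

This recovers C for biotinylated cytidine on one heavily modified synthetic template, but can mislead for 2′-O-methylation. For the zebrafish sequence, first pool and rank a biotinylated cytidine standard, and rank one control against the other. If ranking misses C or the controls give similar enrichment, use mass spectrometry. Otherwise, go with the ranking.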